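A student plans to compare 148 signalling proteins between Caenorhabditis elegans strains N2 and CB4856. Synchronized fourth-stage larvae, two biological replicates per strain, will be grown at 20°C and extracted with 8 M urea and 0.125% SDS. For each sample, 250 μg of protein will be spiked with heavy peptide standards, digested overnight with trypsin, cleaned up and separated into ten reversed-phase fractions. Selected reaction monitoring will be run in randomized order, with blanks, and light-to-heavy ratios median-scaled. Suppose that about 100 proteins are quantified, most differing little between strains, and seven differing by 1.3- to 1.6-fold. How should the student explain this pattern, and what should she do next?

Let's ask what we would see if the strains were identical. Each ratio measures recovered peptide against its heavy standard. The standard corrects for fractionation losses and ionization, and median scaling corrects for loading, but neither corrects protein-specific differences in extraction, digestion or larval age.

If we assume roughly 15% variation between preparations, the difference between two means of two also has about 15% error. A 1.3-fold change is then under two standard errors, and we expect roughly eight of 100 proteins to exceed it by chance. At 10% variation we expect about one, and 1.6-fold would be convincing. Noise could therefore explain much of this list, and duplicates estimate it poorly.

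We should also remember that a CB4856 sequence variant can remove a targeted peptide's signal without changing protein abundance. That should affect few peptides and usually cause near-total loss, so it is a less likely explanation, though averaging peptides could disguise it.

We can say that most measured proteins are similar between strains, while the seven are candidates rather than established genetic differences. She should compare them with the within-strain scatter, check peptide sequences and agreement, and remeasure them in about six fresh, closely staged cultures per strain, processed together. We should expect several to shrink or vanish, and pursue genetic mapping only for those that persist.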